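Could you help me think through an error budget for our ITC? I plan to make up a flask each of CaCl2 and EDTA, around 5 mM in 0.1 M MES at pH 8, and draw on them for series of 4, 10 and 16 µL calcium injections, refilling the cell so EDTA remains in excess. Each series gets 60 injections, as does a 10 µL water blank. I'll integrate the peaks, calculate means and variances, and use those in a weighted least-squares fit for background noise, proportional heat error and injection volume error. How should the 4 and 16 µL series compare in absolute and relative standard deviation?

The 16 µL series should have the larger absolute standard deviation and the smaller relative one.

With EDTA in excess, essentially all the injected calcium binds, so the mean heat q is four times larger at 16 µL. For independent errors, the variance is σb² + (pq)² + (hσv)², where σb is background noise, p is the proportional error, h is heat per microlitre and σv is a fixed volume error. Only the middle term grows with injection size. If the fixed terms dominate, the absolute deviations will be nearly equal and the relative deviation about four times smaller at 16 µL. If proportional error dominates, the absolute deviation will rise nearly fourfold and the relative deviations will converge.

An error in making up the solutions might seem to belong in this budget, but every injection comes from the same flasks. Calcium that is 2% too strong raises all the reaction heats by 2% without adding scatter, and taking h from your measured means absorbs it. The water blank then lets the fit separate background noise from volume error.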